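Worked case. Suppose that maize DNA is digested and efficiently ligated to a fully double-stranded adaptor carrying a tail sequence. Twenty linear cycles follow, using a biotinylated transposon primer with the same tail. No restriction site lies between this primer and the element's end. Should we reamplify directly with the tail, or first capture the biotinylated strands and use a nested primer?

Digestion might seem to risk severing the primer site from its flank, but that stretch has no site. More relevant is that one primer can amplify both target and background. Such schemes can stay clean when background needs two rare events and the target only one. That is probably why a degenerate walker, allowed just a few permissive cycles after linear amplification, yields true junctions.

Here, however, nothing is rare about acquiring a tail. Ligation puts one on both ends of ordinary fragments throughout the genome, and those fragments vastly outnumber junctions. Simple counting correctly predicts that direct reamplification would bury the flanks.

Take the conventional second route. Capture the extended strands on streptavidin beads, wash away the other fragments, and amplify with the nested transposon primer and the adaptor primer.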